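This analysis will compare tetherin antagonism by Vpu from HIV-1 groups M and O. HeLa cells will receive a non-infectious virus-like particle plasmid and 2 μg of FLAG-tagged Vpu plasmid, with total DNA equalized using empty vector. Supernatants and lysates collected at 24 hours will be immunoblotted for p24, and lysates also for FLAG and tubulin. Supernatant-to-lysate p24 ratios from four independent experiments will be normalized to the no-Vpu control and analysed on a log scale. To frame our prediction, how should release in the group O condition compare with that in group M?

HeLa cells express endogenous tetherin, so the restriction you need is already present. Gag made in these cells either stays inside, buds and escapes, or buds and remains tethered. Tethered particles are collected with the lysate, and some are internalized and degraded. That loss shrinks the denominator in restricted cells and could soften the contrast, but it would not reverse the ranking. Uncleaved Gag, free p24 and losses during particle collection also affect the ratio, but should be broadly similar between conditions.

One concern is that equal plasmid amounts may yield less group O protein. To explain an apparent lack of activity, the shortfall would have to take an otherwise effective antagonist below its working level. Two micrograms is a generous dose, and your FLAG blot would reveal a large deficit. More importantly, most group O Vpus are intrinsically poor antagonists of human tetherin, and these viruses rely mainly on Nef for that function. Expression differences are therefore unlikely to account for the result, and would warrant a titration only if the group O band were much fainter.

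The particle plasmid could also mask the difference if it supplied its own Vpu. Your no-Vpu control implies that it does not, and standard Gag-Pol constructs encode neither Vpu nor Nef.

I would predict clearly lower release with group O Vpu than with group M Vpu. As a rough estimate, group M should raise the supernatant-to-lysate ratio severalfold, perhaps three- to tenfold, while group O should stay near the no-Vpu value of one, or zero on your log scale. Rare group O alleles are active, but for a typical allele with a comparable FLAG signal, you can read this as weak or absent tetherin antagonism by its Vpu.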